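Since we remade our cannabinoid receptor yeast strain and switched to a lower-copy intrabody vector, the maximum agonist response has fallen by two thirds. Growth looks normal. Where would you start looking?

I'd start with the intrabody dose. If your binder helps the response, moving from a 2-micron to a centromeric vector could easily cost you two thirds. Even one that occupies the G protein pocket can help, probably by getting more of a poorly trafficked receptor to the surface. If it normally inhibits, less of it should raise the signal, making the remade strain the likelier culprit.

One experiment separates these. Put the old and new vectors, plus their empty versions, into both strains, and run agonist curves on three or four transformants each. Use fresh agonist and the same plates and solvent throughout, since cannabinoids readily stick to plastic.

If the loss follows the vector, check intrabody levels by Western blot and, if you can, whether surface receptor fell too. Then use a stronger promoter such as TDH3 or return to high copy. Integrating a strongly expressed cassette is a good alternative if you switched to reduce variability between cells.

If it follows the strain, even with empty vector, test more isolates, sequence the receptor and G alpha chimera, and confirm the reporter and the SST2 deletion. The old strain may also have carried extra integrated copies of the receptor or reporter. If you retain Ste2, a normal alpha-factor response points to the receptor or its coupling.

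Should everything look equally low, suspect the agonist stock or medium pH. Otherwise, the old frozen strain is your quickest fallback.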